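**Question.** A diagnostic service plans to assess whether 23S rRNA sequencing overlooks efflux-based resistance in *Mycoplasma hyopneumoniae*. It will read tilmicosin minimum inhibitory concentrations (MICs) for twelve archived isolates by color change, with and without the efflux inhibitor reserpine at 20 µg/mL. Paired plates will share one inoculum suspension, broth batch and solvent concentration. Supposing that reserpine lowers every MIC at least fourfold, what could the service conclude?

**Model answer.** Unequal inocula are the usual worry with MICs, but each pair comes from one suspension. More serious is that living cells spend days in a compound whose harmlessness is assumed. Harm builds with dose and time, and cells that are generally unwell can give the result expected from disabling one function. In mice, deleting an inhibitory receptor subunit from adult hypothalamic neurons can eventually kill them, probably by overexcitation, so obesity credited to altered signalling may reflect lost tissue.

Here the intended target is a pump, but the signal is acid from growing bacteria. Anything that slows them can make tilmicosin look more potent. The service could therefore overestimate efflux and fault sequencing for missing something that was never there.

It could conclude little, because 20 µg/mL reserpine, although used in other mycoplasmas, inhibits *M. hyopneumoniae* without any antibiotic. The resulting error is of unknown size and cannot be subtracted. The service should use 5 µg/mL, which in the few strains characterized leaves growth intact and can still expose shifts of several hundredfold. For each archived isolate, it should require a reserpine-only well to turn with the solvent control before taking a reproducible fourfold drop as support for efflux.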